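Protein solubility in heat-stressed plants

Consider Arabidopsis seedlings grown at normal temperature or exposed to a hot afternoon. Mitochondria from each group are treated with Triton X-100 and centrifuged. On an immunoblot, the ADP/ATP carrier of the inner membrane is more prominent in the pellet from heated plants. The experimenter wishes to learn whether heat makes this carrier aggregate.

A pellet collects whatever the extraction failed to disperse. For a protein embedded in a membrane, this can include membrane remnants and weak assemblies as well as resistant aggregates. Sonication before the spin tests how much is easily released, and the answer can overturn the first impression.

Prepare extracts at about 1 mg/mL, retain some input, and divide the remainder. Sonicate one portion on ice with the detergent present, initially using eight 5-second pulses. Centrifuge both portions cold at 20,000 × g for 15 minutes. After two PBS washes, mix each pellet for an hour in its original volume of buffered 8 M urea and 1% SDS. Blot equal volumes and divide pellet signal by pellet plus supernatant signal, checking that sum against input.

A heat-induced excess that withstands sonication supports aggregation. One that vanishes is reported as detergent-insoluble but sonication-sensitive. The evidence for this approach covers few proteins, so verify your settings in plants: a known aggregate should still sediment, while a soluble matrix enzyme and an unaffected membrane protein should be extracted.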